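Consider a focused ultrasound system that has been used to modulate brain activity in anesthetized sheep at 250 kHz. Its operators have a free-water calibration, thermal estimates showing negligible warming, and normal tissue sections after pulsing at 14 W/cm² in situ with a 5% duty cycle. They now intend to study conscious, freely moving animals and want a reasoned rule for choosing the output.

The rule follows from tracing the beam and asking what each measurement can reveal.

First, let F be the free-water spatial-peak pulse-average intensity. The brain receives I = T × F, where skull transmission T is about 0.26 for sheep at this frequency. An I of 14 W/cm² thus requires an F near 54. The temporal average is I times duty cycle, here 0.7 W/cm².

Second, note what these numbers omit. The scalp lies in front of the skull, so I does not describe its exposure. Thermal estimates and histology address injury, while anesthesia hides behavioral responses. None of the existing data therefore establishes waking tolerance. In practice, most awake sheep may shake their heads or move suddenly at this setting, even when accustomed to the equipment. Scalp sensation is a plausible but unproven explanation.

Third, because tolerance cannot be calculated and differs between animals, it must be observed individually. Before collecting data, deliver about ten seconds of suppressive pulsing. If the sheep responds, decrease I and repeat until it is undisturbed. Assess excitatory pulsing separately with five bursts. Expect I to end around 5 W/cm², roughly a third of the starting value, and occasionally around a tenth. Working upward from a low level is gentler, though untested.

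Fourth, a control isolates location only if dose is held constant. Record each animal's final I, reuse it off target, and randomize on-target, off-target and no-ultrasound sessions. Use video to remove unrelated movement.

Fifth, a tolerated dose must still act. Record bilateral electromyography during steady walking and calculate 100 × (A/B − 1), where A is mean rectified amplitude per 30 seconds and B is baseline. Suppression can remain detectable as a reversible contralateral fall of several percent that controls do not show.

These magnitudes have little evidence behind them. Measure tolerance afresh for another species, frequency, restraint or beam path.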